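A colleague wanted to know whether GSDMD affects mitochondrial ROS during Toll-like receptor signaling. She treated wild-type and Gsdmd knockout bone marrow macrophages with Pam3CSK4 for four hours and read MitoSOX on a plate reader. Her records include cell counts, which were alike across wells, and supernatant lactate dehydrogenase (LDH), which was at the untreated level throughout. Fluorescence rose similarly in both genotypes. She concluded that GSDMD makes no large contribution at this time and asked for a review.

Her comparison is appropriate. Equal whole-well readings become misleading when one genotype undergoes pyroptosis and the other survives. The reader reports roughly the number of retained cells multiplied by the signal per cell, so rupture can cancel out a stronger wild-type response. That situation calls for glycine, which suppresses rupture without closing GSDMD pores.

Here, LDH stayed at baseline and cell counts matched, as expected for a priming stimulus given alone to these cells. There is no unequal lysis to correct, and adding glycine would contribute little. She can finish the work in the ordinary way.

1. Keep seeding both genotypes at equal density, with untreated wells, treated wells and cell-free blanks on each plate.
2. At four hours, load 2 µM MitoSOX for 30 minutes at 37°C. Wash gently and read in imaging buffer at 510/580 nm, using the same settings throughout.
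3. Subtract the blank and divide each treated value by the untreated value for that genotype. Look at the untreated values too, since a baseline difference would affect the ratios.
4. Include wells given 20 µM MitoTEMPO an hour before stimulation. A reduced response supports a mitochondrial source for the signal.
5. Image a few wells to confirm that the fluorescence lies in mitochondria and has not accumulated in nuclei.
6. Average technical replicates, then compare genotypes across independent cell preparations. Report the difference with its confidence interval, so readers can see how large an effect remains plausible.

Provided the routine dye controls pass and the interval is reasonably narrow, her conclusion stands as written. It applies to four hours of Pam3CSK4 treatment, and she does not need to redesign the assay to report it.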